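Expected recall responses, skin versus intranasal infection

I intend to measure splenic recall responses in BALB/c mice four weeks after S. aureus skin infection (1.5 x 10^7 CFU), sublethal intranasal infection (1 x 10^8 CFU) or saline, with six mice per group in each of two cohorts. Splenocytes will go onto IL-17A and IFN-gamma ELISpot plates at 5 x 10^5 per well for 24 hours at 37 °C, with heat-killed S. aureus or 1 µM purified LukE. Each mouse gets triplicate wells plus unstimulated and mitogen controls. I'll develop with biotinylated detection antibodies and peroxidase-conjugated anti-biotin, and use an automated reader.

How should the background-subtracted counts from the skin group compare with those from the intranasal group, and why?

I start with what each infection shows the immune system. A skin inoculum of this size produces a lesion that holds bacteria and their secreted proteins for a week or more, feeding the draining nodes under conditions that favour Th17 and Th1 priming. A sublethal intranasal dose is larger, but most of it is cleared within a few days. I would expect duration of exposure to matter more than starting dose, especially for LukE, which the bacteria must produce in the host. Some airway-primed memory may also remain in the lung, beyond the reach of a spleen assay.

Could measuring only IL-17A and IFN-gamma distort the comparison? I would miss cells making only IL-4, IL-22 or other cytokines. To reverse the ranking of total memory, though, airway infection would have to generate a large population of those cells in preference to Th17 and Th1 cells. Both routes generally favour the responses I am measuring, so this limits the scope of my claim without undermining it.

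I also wonder whether the stimuli could mislead me. LukE needs LukD to form pores, so purified LukE alone should not kill the responding cells. Heat-killed bacteria can elicit cytokines from innate-like lymphocytes, which subtracting unstimulated wells will not remove. However, the saline mice reveal that baseline, and LukE provides a more defined test of recall.

I therefore expect higher background-subtracted counts after skin infection with both stimuli, probably most clearly for IL-17A and in the same direction for IFN-gamma. The intranasal group should lie lower, possibly close to saline for LukE. I would read that as stronger systemic Th17 and Th1 memory after the more sustained skin infection, while leaving open how much memory resides in the lung.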